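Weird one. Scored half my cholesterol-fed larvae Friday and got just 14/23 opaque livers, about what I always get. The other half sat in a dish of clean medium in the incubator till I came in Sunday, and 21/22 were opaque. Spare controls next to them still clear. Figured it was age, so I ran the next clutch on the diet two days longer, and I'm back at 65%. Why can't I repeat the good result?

My best bet is that the good result came from two days without food. Your Sunday larvae were both older and fasted, and the repeat only reproduced the age. In cholesterol-fed larvae, opacity becomes stronger and more consistent over about 48 hours of fasting, and one day often isn't enough. Fasting empties the gut and may send more fat to the liver as stores are mobilised, though the mechanism is uncertain. The clear controls suggest that fasting alone doesn't cause the opacity.

Split the next clutch on your usual scoring day. Keep half on the diet, move half to clean medium without food, and do the same with the controls. Keep both halves in matching dishes in the incubator, changing the medium daily, so that food is the only difference. Photograph at 0, 24 and 48 hours and score blind, ideally with 30 to 40 per group, since 21/22 is still just one dish.

If only the fasted group climbs to around 90%, make the 48-hour fast part of your protocol, provided your animal approval covers it, and state its length when you report results. Oil Red O on a subset before and after will help show whether the livers gained fat or just became easier to see. If both groups climb, look at the move itself, starting with tank versus incubator temperature. If neither does, Sunday was probably a lucky sample.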